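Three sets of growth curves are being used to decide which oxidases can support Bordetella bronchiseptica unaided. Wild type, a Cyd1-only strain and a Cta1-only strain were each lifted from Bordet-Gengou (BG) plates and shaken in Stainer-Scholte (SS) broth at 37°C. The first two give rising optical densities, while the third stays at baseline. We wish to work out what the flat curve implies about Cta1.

A rising curve requires both that cells tolerate the transfer and that their oxidase sustain growth. A flat curve cannot identify which requirement failed.

This transfer combines two changes, undefined to defined nutrients and solid to liquid. Taking them singly gives the route BG agar, SS agar, SS broth.

Therefore, solidify supplemented SS with about 1.5% agar, restreak once, and seed broth equally from each agar, including wild-type controls. Growth solely from SS agar implicates the previous medium, while two failures suggest a true defect. Expect the former for Cta1, although the mechanism is unknown and other backgrounds need testing.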